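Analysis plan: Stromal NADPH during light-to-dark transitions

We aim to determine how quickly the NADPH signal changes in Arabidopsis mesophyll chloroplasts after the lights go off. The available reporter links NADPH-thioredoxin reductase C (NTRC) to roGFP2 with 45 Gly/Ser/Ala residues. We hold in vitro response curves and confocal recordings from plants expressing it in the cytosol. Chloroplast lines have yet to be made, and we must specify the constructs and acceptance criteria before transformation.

The natural first attempt would be to put a transit peptide on the existing reporter. We will not depend on that construct, because the 45-residue linker can prevent chloroplast accumulation even though it works elsewhere. We could spend months raising lines with no stromal signal.

**Primary construct.** Linker length will be our first design variable. From the amino terminus, the construct will contain the pea ferredoxin-NADP+ reductase transit peptide, NTRC with both catalytic domains, a 30-residue Gly/Ser/Ala linker and roGFP2. We expect this length to reach the stroma with its NADPH response preserved.

**Comparator.** The 45-residue reporter will receive the identical transit peptide and be made concurrently. Any alternative peptide or linker composition will count as exploratory.

**Localization criterion.** Before analyzing kinetics, we will require overlap with a chloroplast marker. Diffuse cytosolic fluorescence will be scored as mistargeting. Dark samples will be scored as unresolved, since low expression or degradation could also be responsible. Protease protection will be added if import requires proof.

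**Function criterion.** The localized variant must respond to NADPH as a purified dimer and to altered NADPH supply in leaves. Monomer will be excluded because it is unresponsive. The negative control will share the selected linker and carry serines in place of all four NTRC active-site cysteines. Dithiothreitol and peroxide responses will not count as evidence of sensing, as they persist in that control.

**Outcome.** We will calculate 405/488 nm excitation ratios over chloroplasts and calibrate them by full reduction and oxidation in the same compartment. Darkened samples will be compared with the inactive control and with time-matched illuminated samples to account for drift.

**Limitations.** The basis for choosing 30 residues is qualitative and confined to this sensor. Our comparator will check the choice, but it will neither identify a mechanism nor distinguish length from exact sequence.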